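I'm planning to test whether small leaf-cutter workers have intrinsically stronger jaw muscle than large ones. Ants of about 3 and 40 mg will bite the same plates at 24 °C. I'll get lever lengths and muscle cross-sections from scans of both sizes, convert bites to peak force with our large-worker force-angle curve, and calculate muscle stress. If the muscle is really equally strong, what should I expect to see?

Most people would ask about differing jaw leverage, but your scans account for that. I'd look instead at the way one property is declared equal between groups while another is allowed to differ. A real difference in the first then shows up under the name of the second. In plant extraction, assuming that all solvent conditions reach the same final yield makes a weak solvent look merely slow, when it may actually level off lower.

You are holding the best opening angle equal and letting stress differ. Your small ants will gape wider, and the large-worker curve will mark their forces up accordingly. I'd expect them to seem to have stronger muscle even if they don't.

That is because the optimum itself probably shifts, from roughly 50° in the largest workers to 65° in the smallest. Your small ants could be the ones biting nearer their peak. Vary the plate spacing within both sizes, with at least eight ants each, and locate the two optima separately. The shift is inferred from one species, using a model that assumes equal muscle stress, so don't simply adopt those angles. Cover enough gapes to see force rise and fall in each group, and calculate stress from each group's own peak.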